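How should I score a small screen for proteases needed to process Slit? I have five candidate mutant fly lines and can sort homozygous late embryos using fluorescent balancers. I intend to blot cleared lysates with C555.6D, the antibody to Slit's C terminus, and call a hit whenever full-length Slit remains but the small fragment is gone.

That rule could give you false hits. In some embryo lysates, Slit-C is rarely visible even with normal cleavage. It is easy to detect in other labs' hands, and nobody knows why, so begin with several independent wild-type preparations of your own.

The most important change is to add anti-Slit-N at 1:50,000 on a duplicate blot, alongside C555.6D at 1:100. A mutant that contains Slit-N still cleaves Slit, whatever the other blot shows. That does not exclude a partial defect, because Slit-N alone does not give the fraction cleaved.

Search for Slit-C at about 40 kDa and about 80 kDa. Include amontillado mutants, which lose nearly all of the genuine 80 kDa band. Match embryo ages and loading throughout. If your wild type shows neither fragment, verify detection with a positive control before scoring any line.

Take a candidate forward when Slit-N is reproducibly lost or weakened, full-length Slit persists, and wild type on the same membrane shows Slit-N clearly.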